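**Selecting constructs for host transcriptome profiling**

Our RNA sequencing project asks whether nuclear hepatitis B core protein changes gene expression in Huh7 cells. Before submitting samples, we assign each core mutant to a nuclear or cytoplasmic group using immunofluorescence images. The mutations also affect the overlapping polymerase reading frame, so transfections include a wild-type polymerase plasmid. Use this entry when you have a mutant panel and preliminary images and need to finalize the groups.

1. Base assignments on transfections with polymerase plasmid below one-fifth of the core plasmid mass, such as 125 ng plus 875 ng. Generous complementation favors cytoplasmic core and can misgroup nuclear mutants.
2. Include polymerase-free wells, because even low doses may shift core. The limit is provisional and covers localization only.
3. Establish wild-type localization across several doses and times, because early or weak expression can make it nuclear.
4. Match dose, timing and antibody, and verify similar expression by Western blot before grouping, so that differences reflect the mutations.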